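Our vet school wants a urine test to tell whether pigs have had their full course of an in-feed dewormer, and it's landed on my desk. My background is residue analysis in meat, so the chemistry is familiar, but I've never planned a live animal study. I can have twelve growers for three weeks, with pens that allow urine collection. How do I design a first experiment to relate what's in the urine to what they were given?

I'd compare full and deliberately incomplete courses, with urine sampled during and after treatment. The main difficulty is that urine mostly reflects the last day or two of dosing, so missed early doses may be invisible.

1. Get ethical approval and validate the assay in blank pig urine, ideally by LC-MS/MS. Include metabolites and try deconjugation, since the tissue marker residue may not be the best urinary one.
2. Use days 1 to 5 for acclimation and blanks. House pigs individually, within sight of each other, and clean daily to limit drug recycling from feces.
3. Randomize three pigs each, balanced for weight and sex, to the full label course, half dose throughout, stopping halfway, and the final dose only. Each pig supplies its own blank.
4. Dose from day 6, by body weight, in a small meal before the main ration. Weigh refusals and assay the feed so you know actual intake.
5. Collect 24-hour urine on the first, middle and last treatment days, then 1, 2, 3, 5 and 7 days afterward. Take timed spot samples too, because that's what the real test will use.
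6. Record volumes, measure creatinine to correct spot samples for dilution, and freeze aliquots, preferably at −80 °C. Keep drinker spillage and feed out of the collectors, as medicated dust can swamp the parent signal.
7. Plot both 24-hour concentration and daily excretion against actual intake. Multiplying by volume can add more noise than it removes, so check which tracks intake better for each analyte in your pigs. Then see which sampling time and metabolite best separate the groups in spot samples, treating the pig as the replicate.

This fits a course of up to about nine days. For a one to three day course with rapid clearance, use a two-period crossover so pigs act as their own controls.

If the final dose alone looks like a full course, try a ratio of a slowly cleared metabolite to a rapidly cleared one, or fall back on two or three samples during treatment. Any cutoff will then need validating on farms. Agree on withdrawal periods and the pigs' destination before dosing.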